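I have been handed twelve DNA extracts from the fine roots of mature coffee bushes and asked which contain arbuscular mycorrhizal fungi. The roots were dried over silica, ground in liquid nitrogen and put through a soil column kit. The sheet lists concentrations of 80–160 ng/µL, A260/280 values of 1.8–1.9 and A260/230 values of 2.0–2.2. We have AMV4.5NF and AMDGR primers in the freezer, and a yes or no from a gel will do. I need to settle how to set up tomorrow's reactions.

Coffee roots can carry ultraviolet-absorbing compounds into an extract, inflating its reading and dragging the ratios down to about 1.1 and 0.3. Such kit extracts often still amplify, so I would run a trial PCR before replacing any. Here, though, both ratios are normal, and I have no reason to doubt the concentrations. I will go ahead as usual, diluting each to 20 ng/µL and using 2 µL per 25 µL reaction. I will score a distinct band near 300 bp as positive, provided the no-template control stays blank.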